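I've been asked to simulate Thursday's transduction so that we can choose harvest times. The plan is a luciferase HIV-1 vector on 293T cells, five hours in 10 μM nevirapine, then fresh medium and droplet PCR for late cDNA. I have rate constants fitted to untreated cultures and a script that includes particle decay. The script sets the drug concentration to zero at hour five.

That setting makes every surviving particle resume instantly, which I can't assume. Synthesis can stay suppressed after the drug leaves the medium, and allowing for decay can still leave a prediction too high. I'll forecast little or no rise for the first few hours and label the script's curve optimistic.

The evidence is too thin to supply a lag, so I'll request hourly harvests from hour five, plus Friday samples, alongside untreated and continuously drugged wells. Comparing the recovery slope with the untreated initial rise will tell me whether hour five marks a real restart.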